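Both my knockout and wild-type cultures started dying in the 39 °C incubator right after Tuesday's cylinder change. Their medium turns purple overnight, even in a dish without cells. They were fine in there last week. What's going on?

Your incubator is almost certainly short of CO2. Without it, bicarbonate medium turns alkaline and purple, even without cells, and that would kill both lines. The likely causes, in order, are:

1. Gas isn't getting through. Check that the cylinder and regulator outlet valves are open, and set the pressure specified in the manual, often about 1 bar (15 psi).
2. A connection is leaking or the line is kinked. Brush soapy water over the fittings, replace the sealing washer if it bubbles, and check that the cylinder hasn't already emptied.
3. The wrong cylinder was fitted. The label should say pure CO2, with no dip tube.
4. The sensor or inlet valve has failed. If the supply is fine, recalibrate or call for service.

Start with the label, gauges and display. A low CO2 reading points to supply, while a normal one needs checking with an independent analyser.

Meanwhile, give surviving cultures fresh medium and move them to a working incubator, at their usual growth temperature if there's no other at 39 °C. After the fix, confirm that a dish of medium stays red overnight. Discard results from that incubator since Tuesday, and restart those experiments with unexposed cells.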